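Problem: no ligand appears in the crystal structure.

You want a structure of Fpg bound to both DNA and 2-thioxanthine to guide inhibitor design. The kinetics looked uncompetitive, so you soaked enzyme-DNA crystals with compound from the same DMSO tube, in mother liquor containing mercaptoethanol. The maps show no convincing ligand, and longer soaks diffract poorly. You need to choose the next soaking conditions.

Likely cause: There may be no stable complex to capture. DMSO stocks can accumulate a disulfide that oxidises the zinc-bound cysteines, and this irreversible inhibition can look uncompetitive. Neither bound DNA nor mercaptoethanol guarantees protection. An equimolar thiol may slow the damage only about twofold.

Action: Before using more crystals, analyse the stock by LC-MS and compare its inhibition with that of fresh, reduced compound prepared without DMSO.

Next, mix 5 µM enzyme with 100 µM PAR, a zinc indicator, in EDTA-free buffer at pH 7.5. Add each preparation at the inhibitory and soaking concentrations, and record absorbance at 500 nm for an hour. Include solvent and enzyme-free blanks, and zinc standards with and without compound. Fit zinc released per enzyme to A(1 − exp(−kt)). Compare k without reductant, with equimolar mercaptoethanol and with TCEP at five times the compound concentration.

Decision: If release approaches one zinc per enzyme and TCEP suppresses it, stop extending the soaks and confirm oxidation by non-reducing mass spectrometry. An initial non-covalent binding step remains possible.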